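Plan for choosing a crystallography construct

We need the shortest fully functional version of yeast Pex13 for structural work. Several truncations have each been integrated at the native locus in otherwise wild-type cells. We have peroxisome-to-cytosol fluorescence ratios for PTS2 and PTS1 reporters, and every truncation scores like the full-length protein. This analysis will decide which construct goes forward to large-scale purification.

Selection will wait for a retest, because surplus Pex7 could make a construct lacking a working motif look intact. We will lower Pex7 about tenfold, confirm equal levels by immunoblot, and ease repression if full-length Pex13 stops supporting normal import. That target is thinly supported and needs calibration. Truncations that now lose PTS2 import while retaining PTS1 import will be rejected. At native expression, we will also compare pelleted with total Pex7, since enrichment suggests trapped carrier. The shortest construct matching full length in every test will go forward.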